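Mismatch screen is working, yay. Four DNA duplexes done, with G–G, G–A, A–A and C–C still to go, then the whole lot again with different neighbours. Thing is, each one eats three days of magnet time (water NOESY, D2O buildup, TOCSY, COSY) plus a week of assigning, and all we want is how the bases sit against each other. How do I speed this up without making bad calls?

I'd cut the routine set to an imino temperature series and two NOESYs, about a day per duplex, and save the full treatment for ambiguous cases. First test that on your four finished duplexes, ideally by having a colleague make the calls from only those spectra.

Start with 1Ds at 5, 15, 25 and 35 °C. Then record a water NOESY at about 5 °C and 150 to 200 ms for pairing contacts and the sequential walk, and a 50 to 60 ms NOESY for glycosidic angles. A syn base has an H8–H1′ peak about as strong as cytosine H5–H6. Both can usually be run in water, with D2O reserved for obscured peaks. Drop the buildup and COSY, which mainly buy distances and sugar puckers, and add a short TOCSY only when cytosines are confusing.

Keep the scaffold, buffer and temperatures identical, and copy assignments from the closest finished duplex. Assign only the mismatch and two pairs on each side, always by walking through the NOEs, since matching shifts is unreliable there. That should take a day or two. For each mismatch, record syn or anti, stacked or extruded, and any direct evidence of pairing.

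The main traps are protonation and exchange. G–A can change geometry with pH and neighbours, and C–C can protonate, so compare 1Ds near pH 5.5 and 7. A–A and C–C have no iminos of their own at neutral pH, so rely on stacking NOEs, adenine H2 contacts and amino protons.

For G–G, start from a Hoogsteen pair swapping syn and anti partners. A missing syn NOE means little if H8 is broad, and two upfield iminos fit one bonded and one exposed. If the call is unclear, trap one guanine syn by substituting N1-methylguanosine, and check an aromatic HSQC for a C8 roughly 4 ppm downfield of anti values. The syn imino should vanish while the others barely move, or the methyl may have imposed a new structure.

Require two independent observations for each call, and collect more data whenever you see broad or doubled peaks, a broken walk or strong pH dependence. For the second round, run 1Ds and UV melts on everything first, then spend your time on duplexes where the neighbours change something.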